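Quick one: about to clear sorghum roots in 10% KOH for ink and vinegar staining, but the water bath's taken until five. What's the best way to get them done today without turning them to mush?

Use a beaker of water on a hotplate as your bath, held at about 90 °C.

1. Cover rinsed 1 to 2 cm pieces with KOH in loosely capped polypropylene tubes, wearing goggles and gloves.
2. Check a piece at 10 minutes, then every five. Fine roots usually need 10 to 20 minutes and thick ones longer, so separate them. Stop when they're translucent but still firm.
3. Rinse in a sieve, then soak in vinegar for five minutes.
4. Stain in 5% ink in vinegar for three to five minutes near boiling, then destain for 20 minutes in water with a little vinegar.

An oven at 90 °C also works, allowing extra warm-up time. Avoid microwaving, which overcooks them easily.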